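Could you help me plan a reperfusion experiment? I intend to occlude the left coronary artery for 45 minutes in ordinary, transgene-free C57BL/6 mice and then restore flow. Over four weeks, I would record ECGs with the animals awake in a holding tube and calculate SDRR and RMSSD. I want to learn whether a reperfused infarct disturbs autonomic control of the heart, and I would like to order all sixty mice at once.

A quick reading of flat variability would be that reperfused infarcts spare autonomic control, when your strain might simply fail to show a change. After permanent ligation, restrained C57BL/6 MerCreMer mice show little change in SDRR or RMSSD, whereas their C57BL/6 × 129/Sv hybrids drop about 60–80% below unoperated animals. Your mice and injury are different, and labs disagree in their results, so hold the large order and proceed as follows.

1. Prepare a small set of reperfused and sham C57BL/6 mice, with enough animals to detect the smallest decline you care about. Suitable existing recordings would also serve.
2. Record ten minutes of ECG on day 7, using the same tube, handling and time of day throughout.
3. Remove artefacts and ectopic beats. For each mouse, calculate SDRR as the standard deviation of the RR intervals and RMSSD as the root mean square of their successive differences.
4. Confirm the infarcts histologically and compare the groups. If variability is clearly lower than in shams, stay with C57BL/6.
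5. If it is not, despite real infarcts and sufficient numbers, the first thing to try is the same pilot in C57BL/6 × 129 F1 hybrids, again with shams. Permanent ligation kills about half of hybrids, so allow two to 2.5 per survivor until you know your losses with reperfusion.
6. Judge the hybrids by their gap from shams. A high starting value does not guarantee a decline.
7. Schedule the main recordings for days 3, 7, 14 and 28. Leave out day 1, when the heart is slowed and surgery and buprenorphine confound the reading.
8. Place the full order, including shams, for whichever strain shows a clear decline in your tube and survives well enough to finish the experiment.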